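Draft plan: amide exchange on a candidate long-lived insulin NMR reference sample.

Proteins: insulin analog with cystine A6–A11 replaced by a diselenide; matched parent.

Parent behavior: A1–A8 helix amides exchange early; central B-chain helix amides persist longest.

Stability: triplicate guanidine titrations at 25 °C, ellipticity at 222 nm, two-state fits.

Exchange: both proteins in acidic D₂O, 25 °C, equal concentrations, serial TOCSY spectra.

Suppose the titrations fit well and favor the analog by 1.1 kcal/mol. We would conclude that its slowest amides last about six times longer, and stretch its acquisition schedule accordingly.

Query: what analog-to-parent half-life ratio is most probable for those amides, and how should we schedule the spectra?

At 25 °C, RT is about 0.59 kcal/mol, so 1.1 kcal/mol corresponds to a factor of roughly 6.4. That factor transfers to half-lives only if exchange reflects an opening equilibrium and the opening is the same transition that guanidine measures.

Acidic solution makes intrinsic exchange slow, so the equilibrium condition is probably met. Equal concentrations do not guarantee equal self-association, but nothing given suggests that an internal substitution would greatly alter the dimer surface. The identity of the opening is the larger concern.

The diselenide sits at A6 and A11, beside a helix whose amides already exchange early. That segment therefore opens often while the central B-chain helix remains protected, showing that the molecule does not behave as one cooperative unit under exchange conditions. Ellipticity at 222 nm sums all the helices, and a good two-state fit to a broad transition cannot establish otherwise. Better packing around the selenium atoms could stabilize the A-chain segment and raise the fitted free energy, including through a change in the slope used for extrapolation.

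The B-chain amides would gain the full factor only if their exchange required surrendering all of that improved packing. If they exchange through an opening that leaves the bridge environment largely unchanged, the benefit cancels between closed and open states. Some coupling is plausible because the bridge contacts the shared core, but the clearest extra protection should be near the substitution.

The most probable ratio for the slowest amides is thus near one, perhaps up to two, with moderate confidence. Run both proteins on the parent's schedule, with dense early spectra and roughly logarithmic spacing, so that any gain in the A-chain helix is captured. Retain the analog sample for additional late spectra only if its B-chain peaks actually persist.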